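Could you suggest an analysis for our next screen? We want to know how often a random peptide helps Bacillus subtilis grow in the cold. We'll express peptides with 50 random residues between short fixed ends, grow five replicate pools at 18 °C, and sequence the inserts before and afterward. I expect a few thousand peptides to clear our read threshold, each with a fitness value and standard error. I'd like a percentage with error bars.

Sort the peptides into families before calculating that percentage. In E. coli libraries, near-identical sequences can clear read thresholds in every replicate, and a single family can contribute about a fifth of those retained. Their prevalence in Bacillus hasn't been established, but clustering is cheap, so do it here too. Otherwise, relatives that grow alike could skew your percentage and make its error bars too small.

1. Count mismatched residues for all pairs, including any changes in the fixed ends. Unrelated peptides should differ at about 47 positions.
2. Run single-linkage clustering at cutoffs from 6 to 29, and pick one where the groups stay the same.
3. List family sizes and the number of hits in the biggest families.
4. Represent each family by the member with the highest 1/SE² for fitness.
5. Divide the number of significantly rising representatives by the number of families, and calculate a binomial interval from those two counts.

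Your read threshold probably favors less harmful peptides, so present the result as the percentage of detectable families that help in the cold, alongside both sequence and family totals.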